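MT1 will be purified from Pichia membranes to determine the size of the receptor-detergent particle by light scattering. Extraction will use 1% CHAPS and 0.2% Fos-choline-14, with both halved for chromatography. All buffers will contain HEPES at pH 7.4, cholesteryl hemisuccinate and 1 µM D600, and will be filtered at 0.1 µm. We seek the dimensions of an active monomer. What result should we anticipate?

Dust often spoils light scattering, but your filtration should deal with it.

More consequential is that the size being measured depends on the medium, which consists mainly of its less dispersing ingredient. Such a medium can leave molecules associated, so the measurement describes the preparation method as much as the molecule.

With CHAPS at five times the weight of Fos-choline-14, anticipate MT1 oligomers or aggregates, probably owing to incomplete removal from membrane lipid. Halving both detergents leaves that proportion unchanged. You would overestimate the monomer's size, or infer an assembly that may not exist in cells.

I recommend cutting CHAPS to 0.1% at every stage. This retains binding without CHAPS reaching its own critical micelle concentration. Set Fos-choline-14 at 0.25% for extraction and 0.1% thereafter, so that it is never the minority detergent. Isolate the monomer peak by size exclusion, and verify it by negative stain before taking scattering measurements.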